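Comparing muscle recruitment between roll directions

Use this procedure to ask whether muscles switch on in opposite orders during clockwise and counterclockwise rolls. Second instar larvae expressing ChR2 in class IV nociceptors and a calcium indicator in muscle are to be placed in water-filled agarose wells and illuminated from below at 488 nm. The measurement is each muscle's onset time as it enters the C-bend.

Rolls evoked this way divide about evenly by direction, although some 80 percent present contracting muscles to the objective. That imbalance matters when a project needs relaxation or opposite-phase activity, which calls for a preliminary phase count. This comparison needs onsets on entry into the bend in both directions, and the standard arrangement supplies them.

1. Prepare many more larvae than the number of rolls required, because only a small proportion will roll.
2. Stimulate through the objective as usual, since both directions occur without moving the light.
3. Retain the rolls in which the facing muscles contract, because these show the event being timed.
4. Identify each muscle as it brightens and shortens, and record its onset. Confine conclusions to those muscles, since some transverse muscles active in the other phase may be missed.
5. Group the rolls by direction and check that onset order repeats within each group, as this shows the measurement is working.

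Once the orders repeat, compare the two sequences directly and leave the trigger and lighting as they are.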